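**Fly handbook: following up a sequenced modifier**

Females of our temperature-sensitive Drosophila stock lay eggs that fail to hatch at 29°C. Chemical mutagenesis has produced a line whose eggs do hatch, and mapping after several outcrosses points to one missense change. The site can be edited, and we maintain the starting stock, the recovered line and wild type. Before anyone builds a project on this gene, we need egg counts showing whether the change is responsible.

The usual check is to edit the change into the starting stock and count larvae at 29°C, but this can discard a real suppressor. The screen selected a whole genome, and helpful variants can persist through outcrossing. Without them, the candidate may improve function too little for any egg to hatch.

1. Make three edits. Add the change to the starting stock to test it alone, revert it in the recovered line to test necessity, and add it to wild type to measure its cost.
2. Test the starting stock at 29°C, 28.5°C and onward down until some eggs hatch. This step matters most, because a modest improvement becomes visible where embryos are on the edge of survival. The window may be only half a degree wide, and there is no established offset to borrow.
3. Commit to that temperature, 29°C and every step between before scoring edited flies. Assay all strains and report all conditions, so that you cannot pick a lucky result.
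4. Keep the starting stock and recovered line beside the edits throughout. Put a probe by the collection plates and standardize the stage and length of warming, because small differences can mimic rescue.
5. Divide hatched eggs by eggs laid for each female. Compare genotypes within a temperature, since cooling itself improves hatching.
6. If the edit harms wild type, multiply the two single-mutant viabilities to get the expectation without interaction. Values of 0.20 and 0.60 would predict 0.12, and rescue means exceeding that.
7. Read the edits together. Rescue lost on reversion shows necessity, rescue confined to milder conditions shows partial suppression, and a stronger recovered line suggests background help. Reject the candidate only if reversion does nothing and recreation fails even near the threshold.
8. Confirm with independent edits, to exclude editing accidents, and examine the embryonic defect where possible.

If the rebuilt flies already match the recovered line at 29°C, causality does not require the series.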